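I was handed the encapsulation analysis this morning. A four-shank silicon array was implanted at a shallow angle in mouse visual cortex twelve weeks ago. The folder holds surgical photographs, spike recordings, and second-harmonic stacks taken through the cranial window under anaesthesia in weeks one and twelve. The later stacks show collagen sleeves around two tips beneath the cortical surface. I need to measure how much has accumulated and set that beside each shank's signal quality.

Can I trust where this collagen sits? On an explant I would hesitate, because pia can tear away during removal and settle over the tips. I would then match its vessels to the pre-insertion photograph and consult the recordings.

But these stacks came from a living mouse with the array still implanted, so removal cannot have moved anything. I can score them normally. I will mask vessel walls, measure sleeve thickness by the same criteria at both dates, and report each tip's change alongside its change in spike amplitude.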